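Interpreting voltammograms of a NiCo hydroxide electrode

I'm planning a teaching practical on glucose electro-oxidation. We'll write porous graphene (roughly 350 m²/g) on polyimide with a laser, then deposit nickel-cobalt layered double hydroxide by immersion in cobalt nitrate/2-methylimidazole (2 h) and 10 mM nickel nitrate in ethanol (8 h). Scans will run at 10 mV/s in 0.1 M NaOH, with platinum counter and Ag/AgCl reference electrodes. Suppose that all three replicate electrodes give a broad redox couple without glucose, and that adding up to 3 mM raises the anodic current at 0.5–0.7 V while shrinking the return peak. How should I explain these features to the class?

In alkali, nickel and cobalt hydroxides oxidise reversibly to oxyhydroxides, which can then oxidise glucose chemically. The porous graphene conducts electrons and adds capacitive background, but its own surface redox features and glucose oxidation are weak at these potentials, so it cannot account for your pattern.

Tell the class that the broad couple comprises overlapping Ni(II)/Ni(III) and Co(II)/Co(III) transitions, with some Co(III)/Co(IV). Glucose reduces the oxidised metal sites, forming products such as gluconolactone. Those sites are reoxidised at the electrode, and this repeated turnover raises the anodic current. Because glucose has already consumed some oxyhydroxide, less remains to be reduced on the reverse sweep, so the return peak shrinks. Together, these changes indicate mediated electrocatalysis.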